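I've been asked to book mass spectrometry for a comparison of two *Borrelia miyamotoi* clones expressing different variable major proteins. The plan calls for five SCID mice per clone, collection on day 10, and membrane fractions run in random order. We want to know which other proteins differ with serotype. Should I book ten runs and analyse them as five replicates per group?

The group labels describe what goes into the animals, while the measurements describe what comes out many divisions later. Those agree only if the defining trait holds still. A trait that changes by itself can wander even when nothing selects against it.

This organism also switches its major surface protein by gene conversion. Each mouse could give me a different blend, which would tend to blur real differences and widen the scatter. I might conclude that nothing tracks serotype, and extra runs wouldn't correct the labels.

I know that clonal *B. hermsii* can't be counted on to stay one serotype in SCID mice. Most day-10 cultures appear to be mixtures, though the data are few and the extent is unexplained. I can't assume that timing in another species, but I should find out before booking.

I'll keep DNA from both inocula and sequence the expression locus in pilot samples from days 3, 5, 7 and 10, using deep sequencing for doubtful traces. Even day 3 needs checking, as its support comes from *B. hermsii* in immunocompetent animals. Then I'll book around the earliest adequate harvest, and count a sample as a replicate only once it passes typing.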